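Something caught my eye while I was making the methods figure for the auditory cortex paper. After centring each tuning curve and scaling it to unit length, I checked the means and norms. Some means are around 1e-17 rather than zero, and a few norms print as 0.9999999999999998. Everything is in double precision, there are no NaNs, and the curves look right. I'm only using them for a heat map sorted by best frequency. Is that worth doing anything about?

No, that's ordinary floating-point rounding, and your normalisation is working. Double precision carries about 16 significant digits, so means around 1e-17 and norms of 0.9999999999999998 are zero and one to the accuracy available. Differences that small won't show in the heat map.

Go ahead with the figure, and describe the curves as mean-centred and scaled to unit length.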